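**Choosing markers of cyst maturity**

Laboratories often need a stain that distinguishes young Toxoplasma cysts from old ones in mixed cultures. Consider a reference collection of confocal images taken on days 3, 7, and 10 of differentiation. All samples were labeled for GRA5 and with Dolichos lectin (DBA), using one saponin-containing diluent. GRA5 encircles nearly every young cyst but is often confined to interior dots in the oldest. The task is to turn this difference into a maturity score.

Validate the pattern before building the score. Detergent sensitivity changes with age, so continuous saponin, even at 0.01%, can strip GRA5 from mature cysts and imitate relocation. At each age, give freshly fixed coverslips 0.01% saponin once for 10 minutes, then block, stain, and wash without detergent. This leaves walls at days 1 to 3 unstained by DBA, so prepare companions at every age with continuous 0.01% saponin and with 0.2% Triton X-100, which reveals day-1 walls. If mature rims survive only the pulse, the proposed score probably measures extraction.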